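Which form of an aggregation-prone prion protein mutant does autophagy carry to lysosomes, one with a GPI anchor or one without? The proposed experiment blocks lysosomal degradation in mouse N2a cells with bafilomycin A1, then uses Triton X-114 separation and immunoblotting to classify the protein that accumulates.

Partitioning reports how a protein behaves in detergent. Some anchored mutants in N2a cells remain partly aqueous, so location cannot classify them. Treatment with 3 M guanidine hydrochloride moves them almost wholly into detergent, but that still measures only partitioning. Identifying an anchor therefore requires cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).

Cleavage fails after simple dilution to about 0.5 M guanidine and works once separation removes most of it. The order follows: denature, dilute, separate, discard the aqueous phase, redilute, incubate with and without PIPLC, and separate again. Identify anchored protein in the accumulated material by enzyme-dependent loss from detergent.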